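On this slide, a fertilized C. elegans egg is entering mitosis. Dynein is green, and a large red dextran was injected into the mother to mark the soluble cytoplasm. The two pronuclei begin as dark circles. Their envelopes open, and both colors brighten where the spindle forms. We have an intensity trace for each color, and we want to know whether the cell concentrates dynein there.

These traces arise from two processes: molecules flow in, and some then accumulate. Dextran does both, with similar timing whether large or small. Divide by it, and you can cancel dynein's real enrichment.

So choose chemistry before size, and start with labeled polyethylene glycol, or PEG, which enters without accumulating. The evidence is still slim, so verify that its spindle signal levels off near the cytoplasm's. Then divide dynein's spindle-to-cytoplasm ratio by PEG's. An answer above one means dynein is concentrated beyond passive entry, although it does not tell you how.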